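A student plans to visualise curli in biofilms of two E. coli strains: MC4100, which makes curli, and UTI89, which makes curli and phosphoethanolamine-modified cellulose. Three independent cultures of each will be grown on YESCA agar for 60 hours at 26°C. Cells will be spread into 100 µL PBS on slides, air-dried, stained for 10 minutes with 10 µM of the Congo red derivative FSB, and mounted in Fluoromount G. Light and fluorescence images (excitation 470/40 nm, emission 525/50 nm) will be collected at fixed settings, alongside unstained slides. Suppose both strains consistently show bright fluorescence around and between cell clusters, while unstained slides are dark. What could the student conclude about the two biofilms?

Let's follow the curli from plate to image. Growth on YESCA at 26°C favours their production, and the fibres travel with the cells into PBS. Spreading and drying can rearrange the matrix, and some loose material may be lost, but these sturdy amyloids should survive. We keep the fibres while losing the original biofilm architecture.

Next we add FSB, which can bind amyloid, remain free or attach to something else. Unstained slides exclude autofluorescence but cannot test those alternatives. Free dye should mainly give an even background, and FSB brightens on binding amyloid, so it is a poor explanation for bright material consistently following cell clusters.

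Could the dye be going to cellulose, as Congo red does? FSB has a different, styrylbenzene structure without Congo red's aminonaphthalene sulfonate groups, so we cannot assume it shares that affinity. Cellulose cannot explain the signal in MC4100, which lacks it. To overturn the reading in UTI89, cellulose or cell surfaces would have to supply essentially all the fluorescence while its known curli stayed dark. That is unlikely when the same stain lights up the curli-producing, cellulose-free strain in a similar pattern. A csgA deletion in each background would measure any non-curli contribution.

Finally, the filters collect only part of the dye's signal, and brightness also depends on smear thickness and dye access. We therefore have a qualitative readout.

The student can reasonably conclude that both biofilms contain extracellular, FSB-stained amyloid consistent with curli, around and between the cells, and that UTI89's modified cellulose does not prevent its detection. The images do not establish equal curli amounts, cellulose distribution or intact biofilm structure.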